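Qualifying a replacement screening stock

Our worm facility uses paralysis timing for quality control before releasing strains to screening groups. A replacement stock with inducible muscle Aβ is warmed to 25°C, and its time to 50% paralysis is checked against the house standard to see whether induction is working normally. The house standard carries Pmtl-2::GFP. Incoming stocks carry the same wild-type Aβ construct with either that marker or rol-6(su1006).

1. Look up the incoming marker before choosing a standard. Rollers paralyze later than intestinal GFP strains with the same construct, even though they already move oddly. Against the house standard, a sound Roller stock could be rejected for weak induction.
2. Thaw a verified Aβ-expressing standard with the same marker and smg-1 background. A marker-only strain provides no Aβ paralysis time to compare.
3. Shift synchronized third-stage larvae of both stocks from 16°C to 25°C together. Score every two hours from 12 to 18 hours onward, as set by a pilot, starting early for GFP stocks to catch their onset.
4. Use three populations totaling over 100 worms per stock, and run the test at least three times. Judge the stock on its half-paralysis time minus that of the matched standard in the same run.
5. Do not grant Rollers a fixed time allowance instead. The delay is known from only a few strains, and its size must be measured locally.
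6. If a stock still lags, check total Aβ by immunoblot about 24 hours after upshift, because timing alone cannot establish weak expression.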